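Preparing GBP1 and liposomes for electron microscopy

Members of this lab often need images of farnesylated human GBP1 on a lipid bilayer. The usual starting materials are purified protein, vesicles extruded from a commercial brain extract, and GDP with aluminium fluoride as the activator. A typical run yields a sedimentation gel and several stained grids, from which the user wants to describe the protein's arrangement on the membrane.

1. Use brain polar lipid extract, or add 25% cholesterol to Folch fraction I, because Folch alone yields mainly free discs and stacks.
2. Do not try rescuing Folch with phosphatidylserine or PI(4,5)P2, because more negative charge does not restore binding.
3. Do not count pelleting as binding, since free polymers also sediment.
4. Test your batch for rising protein-to-lipid FRET upon activation, as results elsewhere are mixed.
5. Require a fringe about 28 nm deep around vesicles, and compare with a liposome-free grid, because discs can resemble small coated vesicles.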